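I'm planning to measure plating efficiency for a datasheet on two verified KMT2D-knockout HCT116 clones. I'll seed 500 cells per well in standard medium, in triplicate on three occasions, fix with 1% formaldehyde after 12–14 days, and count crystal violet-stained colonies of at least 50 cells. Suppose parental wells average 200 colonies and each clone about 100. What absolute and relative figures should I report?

A cell in this assay is detached, diluted, left briefly in suspension and then required to attach and divide in isolation. Knockout cells might tolerate that sequence less well than parental cells. With prompt, matched handling, however, HCT116 cells are robust, and any remaining difference in attachment or survival is part of what plating efficiency is meant to measure.

A surviving cell could also divide too slowly to be counted. Reaching 50 cells takes about six doublings, so over 12–14 days it would need a doubling time longer than roughly two days to miss the threshold. Parental HCT116 cells double in roughly a day or less, so a moderate slowdown would mainly produce smaller colonies that still qualify. At the other extreme, merging could reduce the parental count, but 200 colonies are normally resolvable in a six-well plate. Fixation comes after growth is complete and should not alter the comparison.

The datasheet should therefore report an absolute plating efficiency of 40% for parental cells (200/500) and about 20% for each knockout clone (100/500). Each clone's relative plating efficiency is about 0.50, or 50% of parental, a fall of 20 percentage points. List the clones separately, with the mean and standard deviation across the three occasions, calculating each ratio against that occasion's parental wells. State the seeding number, well format, medium, incubation time and 50-cell threshold alongside the figures.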